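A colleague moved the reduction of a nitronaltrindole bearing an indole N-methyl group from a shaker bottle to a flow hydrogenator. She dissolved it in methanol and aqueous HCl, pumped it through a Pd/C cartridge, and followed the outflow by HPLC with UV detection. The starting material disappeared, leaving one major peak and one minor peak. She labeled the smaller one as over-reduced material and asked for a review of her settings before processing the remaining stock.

Most people would first raise the flow rate or lower the hydrogen pressure. Those changes address over-reduction, but a UV peak does not establish that assignment. With HCl present, Pd/C hydrogenation of a phenolic morphinan can give a monochlorinated amine, even though the same catalyst often removes aryl chlorine. The evidence is narrow and does not establish how much would form in flow, so she should examine her own outflow.

1. Run positive-ion LC-MS. Her amine should appear at 444.23 and its nitro precursor at 474.20.
2. Add 33.96 to the amine mass and extract 478.19. A coeluting signal at 480.19, about one-third as strong, indicates one chlorine. The pair should normally elute apart from the target. Negative mode can mislead because the target's chloride adduct gives the same pair.
3. Extract 446.24 for over-reduction and 460.22 for hydroxylamine, and see which candidate matches the minor UV peak.
4. If it is chlorinated and the position matters, isolate it for proton NMR. Substitution at C-1 or C-2 of the phenol ring, the probable site, should leave a one-proton singlet in place of the two protons near 6.6–6.7 ppm. Integrate it, since the parent's two protons can also appear as a singlet.
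5. Remove any chlorinated material from the collected product before coupling, because its amine can react too.

The most useful change for the remaining stock is to replace HCl with acetic acid. She should use the free base, since a hydrochloride salt would put chloride back into the feed, and start with flushed lines and a fresh cartridge. After passing a small portion through, she should repeat the LC-MS. Shortening the contact time makes sense if those data actually show a +2 product.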